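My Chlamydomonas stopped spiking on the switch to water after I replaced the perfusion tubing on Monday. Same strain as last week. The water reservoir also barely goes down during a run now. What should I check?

The water probably isn't reaching your cells, given that the reservoir barely drains.

1. Check the water line for a closed tap, kink, wrong connection or tubing badly seated in a valve or pump.
2. Flush it with a syringe to clear trapped air, and make sure the reservoir is vented.
3. Collect each line's output for a minute. If flow is still low, match the old tubing's bore and length, and restore the reservoir height or pump setting.
4. Put dye in the water reservoir and switch over without cells. The chamber should exchange within a few seconds.

Rinse well, then try fresh cells. If flow is good but spikes don't return, refit the old tubing type, as some new tubing leaches additives.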